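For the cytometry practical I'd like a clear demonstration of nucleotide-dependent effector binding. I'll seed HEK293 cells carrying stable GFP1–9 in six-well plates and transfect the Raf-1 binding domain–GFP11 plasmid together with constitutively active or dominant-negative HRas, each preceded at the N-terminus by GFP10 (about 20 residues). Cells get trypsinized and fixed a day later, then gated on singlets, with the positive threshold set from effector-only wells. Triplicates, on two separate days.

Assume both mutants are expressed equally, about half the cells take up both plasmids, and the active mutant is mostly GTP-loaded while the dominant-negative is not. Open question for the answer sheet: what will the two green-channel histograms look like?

Your green signal requires GFP10 and GFP11 to be held close enough for GFP1–9 to complete the barrel. Assembly is essentially irreversible, so you are counting binding accumulated over the day, and it survives trypsinization and formaldehyde fixation.

Could the tag hide binding? It would have to obstruct Ras's effector loop or membrane anchoring. Twenty N-terminal residues are unlikely to do either: the lipid anchors are at the C-terminus, and Ras tolerates whole fluorescent proteins at its N-terminus.

Could chance encounters between overexpressed fragments mimic binding? The small strands associate poorly unaided, and equal expression gives both mutants similar background. Without nucleotide-dependent binding, you would see two matching, mostly dark histograms, so your comparison tests this directly.

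Expect active HRas to give a dark peak plus a broad green shoulder or second population, containing up to about half the cells. It will probably be somewhat fewer, because weak expressers stay below threshold, and the breadth reflects variable plasmid uptake. Dominant-negative HRas should give essentially one peak overlying the effector-only control, perhaps with a small dim tail. That contrast demonstrates the Raf domain's preference for GTP-loaded Ras.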